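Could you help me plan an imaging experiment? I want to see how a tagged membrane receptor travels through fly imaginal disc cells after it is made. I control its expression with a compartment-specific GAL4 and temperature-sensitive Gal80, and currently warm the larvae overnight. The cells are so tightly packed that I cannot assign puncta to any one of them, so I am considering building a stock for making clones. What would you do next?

Your Gal80ts may already provide the isolated cells you need. Just two hours at 29 °C can label well-separated single cells, where you might expect a blank disc. Try that before building clones. Search the driver's domain with high-magnification stacks spanning the epithelium. Notch at this stage lies in perinuclear endoplasmic reticulum puncta, so check your receptor against Calnexin. Then return siblings to 18 °C and fix hourly to follow it outward. This timing comes from Notch with hh-GAL4, so shorten your pulse if cells merge and extend it if none appear.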